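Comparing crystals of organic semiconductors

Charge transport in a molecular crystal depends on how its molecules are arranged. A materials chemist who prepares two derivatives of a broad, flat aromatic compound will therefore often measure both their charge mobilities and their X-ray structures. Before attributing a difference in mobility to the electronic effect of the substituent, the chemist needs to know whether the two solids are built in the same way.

Establishing this takes two complementary comparisons. Begin with XPac, selecting equivalent atoms of the aromatic core and retaining the default tolerances. If it finds a 3-D supramolecular construct, meaning a shared periodic arrangement, examine which molecules take part. The program can return this result with only alternate molecules matched, leaving half the material unaccounted for even when the dissimilarity index is low.

Next, use Crystal Packing Similarity in Mercury, with molecular differences permitted and initial tolerances of 20% for distances and 20° for angles. The crucial setting is cluster size. For flat molecules, the default of 15 may sample just one double layer, which can be identical in crystals that stack differently. Use at least 20, and preferably 30 for very flat cores. Inspect the result and increase the number until the cluster extends outside the double layer. Always quote the matched count with the RMSD.

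The solids are isostructural when every molecule belongs to the construct and the enlarged cluster overlays in full. Anything less leaves packing as a possible explanation for the mobility difference. How often the simpler tests mislead is not established, so check each pair.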